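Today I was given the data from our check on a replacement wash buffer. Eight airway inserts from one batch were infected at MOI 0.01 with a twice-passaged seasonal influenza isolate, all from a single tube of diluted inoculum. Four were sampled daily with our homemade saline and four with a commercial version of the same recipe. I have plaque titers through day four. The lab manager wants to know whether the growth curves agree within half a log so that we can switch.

A passaged isolate at 0.01 makes me pause. If I were ranking it against a plasmid-rescued virus, the two stocks might contain unequal amounts of defective interfering particles, and the isolate could look weak for that reason alone. I would then want several doses, with 0.001 as the main one.

But all eight inserts were inoculated from the same tube. Whatever that stock contains, both groups got it in the same proportion, so there is no stock difference to mistake for a buffer effect. The existing dose answers the question, and I can get on with the ordinary analysis.

I'll take log10 titers, look over the individual curves and fit buffer, day and their interaction, with insert as a random effect because each was washed repeatedly. Since the question concerns agreement, a nonsignificant difference won't be enough. I'll calculate a 90% confidence interval for the buffer difference on each day and see whether it lies between −0.5 and +0.5 log. If they all do, I'll recommend switching. If they are too wide to tell, I'll ask for more inserts at the same MOI.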